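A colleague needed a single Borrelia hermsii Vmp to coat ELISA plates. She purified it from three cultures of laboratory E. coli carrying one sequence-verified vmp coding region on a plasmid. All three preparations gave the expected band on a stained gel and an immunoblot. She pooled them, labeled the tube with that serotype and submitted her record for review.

Her pooling is sound. Serotype mixtures become a concern when antigen comes from B. hermsii itself, which copies silent vmp genes into its expression site even in mice without antibodies. Such material is likely to be mixed by day 10 and calls for earlier collection. Her protein came from E. coli carrying just one vmp gene, so there were no silent copies to switch in. The verified construct and routine protein checks support the label. She can measure the concentration and coat her plates.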